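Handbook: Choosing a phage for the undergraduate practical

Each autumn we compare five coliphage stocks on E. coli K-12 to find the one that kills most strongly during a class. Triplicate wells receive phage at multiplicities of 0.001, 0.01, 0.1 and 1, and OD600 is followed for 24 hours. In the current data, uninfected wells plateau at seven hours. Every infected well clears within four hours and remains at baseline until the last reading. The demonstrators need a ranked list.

Use the conventional virulence index, ending integration when the control enters stationary phase. That endpoint misleads in host range screens when some phages lyse only after the control has plateaued. Here, all wells have cleared three hours before the plateau, so no lysis is missed. The index rewards fast killing, which is what the class needs.

1. **Subtract the medium blank from each reading.** Background absorbance would otherwise add area to every curve and compress the differences between stocks.
2. **Set the window from infection to seven hours.** Use it for all five phages, since they share a host. Adding the remaining hours would push all scores towards the maximum without revealing further killing.
3. **Find the area under each curve.** Average each pair of neighbouring readings, multiply by the time between them, and add the results. Earlier clearing generally leaves a smaller area.
4. **Calculate local virulence at each dose as v = 1 − (infected area/control area).** A value near zero means little effect, and a value near one means almost immediate suppression. Use controls from the same plate to allow for differences between runs.
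5. **Combine the doses.** Plot v against log10 of the multiplicity, take the area from −3 to 0, and divide by 3, the largest possible area. Keep this dose range for every stock, because indices from different ranges are not comparable.
6. **Rank the stocks from highest index to lowest.** Show the spread among replicates, and treat differences smaller than that spread as ties, since they may reflect pipetting alone.
7. **Check the leading stock against the timetable.** Choose a dose at which students can see both growth and clearing within the session. Record the host, medium and temperature with the result, because the ranking applies to those conditions.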